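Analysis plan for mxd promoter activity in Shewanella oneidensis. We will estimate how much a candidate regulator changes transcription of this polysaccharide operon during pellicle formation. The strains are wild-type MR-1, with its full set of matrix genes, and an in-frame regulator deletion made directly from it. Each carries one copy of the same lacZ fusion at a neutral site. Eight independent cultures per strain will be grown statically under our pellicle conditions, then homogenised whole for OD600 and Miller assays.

We will compare the two strains directly. Additional strains would be needed if a polysaccharide gene had been removed for easier handling, since even a shared deletion can interact with a regulator mutation and distort its apparent effect. Both strains here retain their matrix genes and grow under pellicle conditions, so that concern does not apply.

We will apply Welch's t procedure to log Miller units and back-transform to obtain the mutant/wild-type ratio with its 95% confidence interval. We will report this as the effect size, alongside the absolute difference.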